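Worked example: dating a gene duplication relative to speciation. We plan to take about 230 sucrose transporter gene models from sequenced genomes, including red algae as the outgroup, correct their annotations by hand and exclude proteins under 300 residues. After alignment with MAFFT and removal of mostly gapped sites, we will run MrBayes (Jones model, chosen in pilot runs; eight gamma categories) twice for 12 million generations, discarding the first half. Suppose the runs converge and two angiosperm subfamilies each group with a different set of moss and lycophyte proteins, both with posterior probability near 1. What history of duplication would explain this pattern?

I am tracing shared substitutions from genomes to a branching order. Annotation and the length cut-off could discard real genes, but that would mainly create apparent losses, and would hardly manufacture two separate sets of moss and lycophyte relatives. Trimming leaves behind variable ends and loops while retaining the transporter core, which carries the useful deep signal.

Next the alignment becomes a tree. Could another method group it differently? Posterior probabilities can be overconfident, but maximum likelihood with a similar model uses the same evidence and will usually recover such strong groups. To change the history, both moss and lycophyte proteins would have to be systematically misplaced, which seems unlikely without marked compositional bias or extreme branches.

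Finally, the red algae supply the root, and their distance could make its position uncertain. Yet moving the root would not readily erase the split between two groups that each contain mosses, lycophytes and angiosperms. A duplication confined to angiosperms would instead make the two subfamilies each other's closest relatives.

I would infer a duplication before the moss and vascular plant lineages separated, roughly 450 million years ago or earlier. Their common ancestor already had at least two sucrose transporter genes, and both were inherited by mosses, lycophytes and angiosperms, with later duplications expanding each set. This gives a minimum age. Liverwort, hornwort and especially streptophyte algal sequences would help establish whether the duplication preceded land plants altogether.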